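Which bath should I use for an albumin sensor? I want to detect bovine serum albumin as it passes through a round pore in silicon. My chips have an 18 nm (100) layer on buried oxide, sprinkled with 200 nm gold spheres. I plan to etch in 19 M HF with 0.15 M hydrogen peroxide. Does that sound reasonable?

Most people would check that [HF]/([HF] + [H2O2]) exceeds 0.7 and proceed. Yours passes, but that rule comes from bulk silicon. With oxide underneath and this much peroxide, gold can travel sideways, cutting slits under 10 nm wide and up to micrometers long.

Keep the HF concentrated and lower the peroxide to about 20 mM: freshly mix water, 49% HF and 30% H2O2 at 160:320:1 by volume. Apply 10–20 µL for about 60 seconds with full HF precautions, since small splashes can kill. Evidence is limited, so check a spare chip for slits by SEM.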